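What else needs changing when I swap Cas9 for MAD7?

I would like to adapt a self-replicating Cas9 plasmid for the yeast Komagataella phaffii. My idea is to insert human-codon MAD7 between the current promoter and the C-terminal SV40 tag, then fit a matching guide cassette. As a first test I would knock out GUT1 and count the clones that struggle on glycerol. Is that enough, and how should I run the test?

Change the tag too. The SV40 nuclear localization signal serves Cas9 well, but on human-codon MAD7 it throws away most of the editing you could get. Expect a few percent of transformants to lose GUT1 function on average, compared with over half when the signal comes from the yeast's own Set7 protein. Set7 might keep the amount of enzyme in the nucleus bearably low, or SV40 might get buried or hinder the enzyme.

1. Remove SV40 and fuse one Set7 signal in frame to the C terminus of MAD7.

2. Stay with human codons. Even human-codon versions vary by up to about fourfold with Set7, and a gene optimized for the host can give few colonies and no knockouts with it. Recheck activity whenever you recode.

3. Pick targets next to TTTN motifs. CTTN is nominally allowed but yields almost nothing in GUT1.

4. Clone at least two guides, because some are completely inactive. Spacers of 21 nucleotides within the first quarter of the gene are a workable choice. Include an already validated guide if you can get one.

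5. Electroporate 100 ng of each circular plasmid and select transformants.

6. Grow about 40 per plasmid in rich medium, then stamp them onto buffered minimal plates containing 1% glycerol.

7. After 48 hours at 28 °C, divide the number of poor growers by the number tested. That is your disruption frequency.

8. If that frequency or the colony count is low, run Cas9 against GUT1 as a control and try a different MAD7 coding sequence with both signals. SV40 can come out ahead on a host-optimized gene.

9. Sequence any clone you intend to keep, as in-frame changes are common.

Hang on to the Cas9 plasmid for routine knockouts where licensing and target sites permit, and build the MAD7 derivative with Set7 from the outset.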